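Dead larvae seem to prove that a fruit fly needs its salivary glands, if the killing gene was controlled by a switch listed as gland-specific. That reading is too quick. Larvae without glands can survive on soft food, and the lethal switches are probably also active in vital organs.

Neuroscientists face something similar when they collect astrocytes, a type of support cell, from juvenile mouse brain. Their antibody-coated beads also retrieve myelin-lineage cells, probably through a shared surface protein. In both cases, a tag reaches further than its reputation suggests.

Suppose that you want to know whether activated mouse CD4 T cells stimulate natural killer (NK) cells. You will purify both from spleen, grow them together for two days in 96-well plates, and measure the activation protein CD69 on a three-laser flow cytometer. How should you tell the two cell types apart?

The customary answer relies on another reputation, that the protein CD3 marks only T cells. Like the switch and the beads, it could catch bystanders in an unfamiliar setting. Here they would be NK cells, discarded as T cells and probably taking some of the response with them.

Human NK cells are known to pick up CD3 from activated T cells and to stain faintly for CD4. In your mouse cultures this is a suspicion to test. Before mixing, label the purified NK cells with the tracking dye CFSE, starting at 5 µM for 10–15 minutes, then quench and wash. Identify them as live, single, dyed cells, and compare mixed with NK-only wells to see how many a CD3−CD4− rule would have thrown away.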